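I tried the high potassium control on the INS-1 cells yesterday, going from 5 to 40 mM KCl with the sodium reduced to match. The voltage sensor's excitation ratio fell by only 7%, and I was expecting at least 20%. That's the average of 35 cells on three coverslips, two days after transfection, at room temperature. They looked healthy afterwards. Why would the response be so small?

My best bet is that the cells depolarized less than you assumed. Going from 5 to 40 mM shifts the potassium equilibrium potential by 53 mV, but INS-1 cells only approach that when their KATP channels are open. The real step could easily be 20 to 30 mV. I'd consider these causes, in order:

1. The cells were already partly depolarized. This is especially likely if your bath has around 11 mM glucose, like the culture medium. Preincubate in 2 to 3 mM glucose for 30 to 60 minutes at 37 °C, and add 200 µM diazoxide to both solutions to hold KATP channels open.

2. Unresponsive fluorescence is diluting the signal. Background, autofluorescence and sensor trapped inside the cell all shrink the change. Subtract background at each wavelength before dividing, and measure just the membrane. If much of the sensor is internal, use less DNA or wait another day.

3. The 20% expectation doesn't transfer to your setup. Sensitivity depends on the filters, voltage range and sometimes temperature, so check how that figure was obtained, particularly whether it was per 100 mV.

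4. Solution exchange was incomplete. Perfuse at least five chamber volumes and measure at the plateau.

Start with yesterday's images. If membrane regions give a much larger change, or cells with clean rims respond best, dilution is your problem. A ratio still falling at the end suggests slow exchange.

Then, on one coverslip, record your usual baseline, add diazoxide, step to 40 and then about 120 mM potassium, and wash out. A ratio rise with diazoxide means the cells started out depolarized, while recovery on washout rules out bleaching. The full span should be roughly 60 to 70 mV, which gives you an approximate calibration.

If even that barely moves the ratio, voltage clamp a few cells and step from −80 to 0 mV while imaging to measure the sensitivity directly.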